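Can an inhibitor strengthen the signal it should weaken? Atirmociclib blocks the cell-cycle enzyme CDK4 and lowers proliferation proteins. At high doses several rebound, probably because it reaches related enzymes and halts cells at a stage rich in those proteins.

Cellular recycling, or autophagy, is measured by counting fluorescent spots that accumulate when a drug stops their breakdown. Long exposures change the counts even in mutants incapable of autophagy, possibly by disturbing other processes. In both cases, the readout seems to register more than the intended action.

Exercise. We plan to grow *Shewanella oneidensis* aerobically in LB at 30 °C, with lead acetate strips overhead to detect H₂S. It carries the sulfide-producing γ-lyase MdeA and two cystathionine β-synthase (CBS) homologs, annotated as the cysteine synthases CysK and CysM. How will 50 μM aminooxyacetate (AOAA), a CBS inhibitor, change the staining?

Solution. The target has been identified only by family resemblance. Drugs often reach an enzyme's relatives, and if a relative opposes the measured outcome, the effect can reverse. Here the strip, like the protein level or spot count, sums several processes. MdeA supplies sulfide, while cysteine synthases consume it, using the cofactor that AOAA attacks. Predicting paler strips overlooks that consumption.

Expect darker strips. Even in LB, both 50 μM AOAA and deletion of cysK raise H₂S in this species, so the drug most likely blocks sulfide removal by CysK. Keep controls below saturation, expose for about 20 hours and normalize to cell density. Include a cysK mutant, in which AOAA should add little if this explanation holds.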